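A rule modelled on the typical case silently drops the real cases that don't fit it. I've been reading about two examples.

Mammary progenitors grown singly in gel are often counted by the organoids they form. Some make clones too small to see, so their wells are scored empty and their population seems poor in progenitors. Replating every well reveals them.

Fishing tracks are cut into trips wherever a position falls inside a port. Transmitters sometimes go quiet near harbour, so real calls vanish and two trips become one. Landing receipts help recover them. In both, the expected sign is missing from a genuine event.

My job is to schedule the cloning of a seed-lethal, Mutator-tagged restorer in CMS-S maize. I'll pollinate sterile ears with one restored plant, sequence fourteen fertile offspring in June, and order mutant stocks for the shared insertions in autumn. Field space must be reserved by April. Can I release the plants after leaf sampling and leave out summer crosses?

That timetable rests on "shared" meaning present in all fourteen, with no appeal. Such a test rejects a true candidate on a single atypical observation. My plant without the insertion corresponds to the empty-looking well or the silent transmitter, and I could spend autumn ordering stocks for the wrong genes. The difference is that those cases hide something present, while my plant may really lack the insertion, so I need a cross rather than more reads.

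Only restored pollen functions, and many genes can mutate to restore it, so some offspring may owe their fertility to a new restorer. The rate is uncertain, but at an illustrative 6% per plant, requiring all fourteen loses my gene more than half the time.

I'll keep insertions found in twelve or more, confirm absences by PCR, and reserve rows of known CMS-S heterozygotes for crossing to the exceptions. Normal kernels will excuse an exception as nonallelic. About half defective will count against the candidate. The stock order waits for those ears.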